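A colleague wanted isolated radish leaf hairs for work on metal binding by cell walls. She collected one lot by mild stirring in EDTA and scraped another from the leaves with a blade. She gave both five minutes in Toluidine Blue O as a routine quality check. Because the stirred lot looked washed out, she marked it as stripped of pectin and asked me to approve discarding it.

She should keep it and stain for longer. Scraping probably lets dye in by damaging walls, so her check may reflect handling alone. With Arabidopsis, five minutes colors vortexed trichomes, while stirred ones should have about sixty. I would restain both lots in 0.01% dye for an hour, away from light. Radish may behave differently, so she should also inspect aliquots at 5, 30 and 120 minutes and compare lots once neither is gaining purple cells. Depletion becomes worth testing chemically if the pallor persists and Ruthenium Red is also weak.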